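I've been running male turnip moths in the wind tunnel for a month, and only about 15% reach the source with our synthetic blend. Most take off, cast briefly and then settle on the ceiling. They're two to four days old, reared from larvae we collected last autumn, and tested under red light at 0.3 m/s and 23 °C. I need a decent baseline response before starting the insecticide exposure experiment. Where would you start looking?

I'd start with the plume. Taking off and casting briefly suggests that the males detect the pheromone but lose it or find it wrong. Your age, wind speed and temperature are reasonable. I'd check these in order:

1. Plume position. Release smoke at the source and confirm that it passes through the release cage without rising or breaking up. Adjust the heights, and try releasing males about 1 to 1.5 m downwind.

2. Dose and blend. Turnip moth populations differ in their preferred ratios, so match the blend to your collection region and check isomeric purity. Try tenfold steps either side of your current dose, lowest first, because too much also arrests upwind flight.

3. Lighting and visual cues. Even red light can draw moths upward if it is bright or directly overhead. Diffuse it, dim it to about 1 lux or less, block stray light and put a contrasting pattern on the floor so they can gauge their progress.

4. Timing and condition. Test about three to five hours into the dark period, after an hour's acclimation. Sex them as pupae, house males away from female odour, provide sugar water and aim for 50 to 70% humidity.

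The quickest way to separate these, after the smoke test, is to alternate your blend with two or three calling virgin females, flying about 20 fresh males to each. Score takeoff, locking on, halfway and source contact. Good flights to females implicate the blend or dose. Poor flights to both point to the tunnel or the males, so fix lighting and timing, clean the tunnel, then try fresh stock. If only the females work, gland extract makes a good fallback stimulus.

I'd want at least 50 to 60% source contact on several days before starting exposures. Run solvent controls every session after that, since daily variation can easily resemble a sublethal effect.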